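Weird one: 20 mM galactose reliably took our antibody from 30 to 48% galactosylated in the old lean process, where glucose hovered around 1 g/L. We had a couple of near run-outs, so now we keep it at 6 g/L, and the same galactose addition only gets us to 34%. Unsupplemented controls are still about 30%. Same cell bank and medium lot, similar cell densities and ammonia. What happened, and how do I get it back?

The extra glucose is most likely outcompeting galactose for uptake. They share transporters, and your molar ratio of galactose to glucose fell from about 3.6 to 0.6. That fits the unchanged controls: baseline galactosylation is intact, but less supplement would get in.

I'd dose galactose as a share of every sugar feed to keep that ratio up, trying it in place of about 20, 40 and 80% of the glucose. Bring glucose down to 1.5 to 2 g/L, using continuous feeding or smaller, more frequent additions based on measured consumption. If run-outs remain a worry, reduce the galactose share, or keep glucose higher during peak growth and lower it for the production phase, when most antibody is made.

Replacement doesn't help every line and competition is unproven, so compare it with the same galactose dose and schedule on top of full glucose. Also compare glucose at roughly 1, 2 and 6 g/L with 20 mM galactose, plus 40 mM galactose at 2 and 6 g/L. Measure residual galactose as well as glycans. Greater consumption and restored galactosylation at low glucose would support competition. Sample before and after any switch, because antibody already made will dilute the improvement.

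Galactose alone probably won't get you all the way back at 6 g/L, since matching the old ratio would take 120 mM and add about 100 mOsm/kg. If that setpoint must stay, try 40 mM with about 1 µM manganese chloride and 1 to 2 mM uridine to support the transferase and UDP-galactose supply, checking growth and titer.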